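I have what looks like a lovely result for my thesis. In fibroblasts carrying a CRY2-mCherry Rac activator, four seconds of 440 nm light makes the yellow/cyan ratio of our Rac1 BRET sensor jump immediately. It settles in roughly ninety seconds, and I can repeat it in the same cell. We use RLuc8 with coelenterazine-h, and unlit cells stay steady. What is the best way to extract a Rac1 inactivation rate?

Hold off on fitting, because that decay could be your reporter recovering. Illumination around 440 nm reversibly suppresses RLuc8/coelenterazine-h output, especially in the cyan channel, for up to about two minutes. If cyan alone dropped by a fifth, the ratio would become 1/0.8 times baseline, an apparent 25% response without any Rac1 activity.

Record again with a narrow 490 nm band and one 100 ms pulse. About 55 µW/cm² is a sensible first setting for activating CRY2 while sparing the reporter. Pick fields by red fluorescence, and settle on the weakest dose that dependably recruits mCherry to the membrane.

Then expose fibroblasts containing only the sensor, plus substrate, to your old and new stimuli. A jump with the old one shows that your existing curves are contaminated. Neither unlit cells nor a cyan dip can decide this, since the former miss the exposure and the latter also accompanies true signaling.

Fit the new recordings once their control stays level. That check matters because support for these settings comes from HeLa cells.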